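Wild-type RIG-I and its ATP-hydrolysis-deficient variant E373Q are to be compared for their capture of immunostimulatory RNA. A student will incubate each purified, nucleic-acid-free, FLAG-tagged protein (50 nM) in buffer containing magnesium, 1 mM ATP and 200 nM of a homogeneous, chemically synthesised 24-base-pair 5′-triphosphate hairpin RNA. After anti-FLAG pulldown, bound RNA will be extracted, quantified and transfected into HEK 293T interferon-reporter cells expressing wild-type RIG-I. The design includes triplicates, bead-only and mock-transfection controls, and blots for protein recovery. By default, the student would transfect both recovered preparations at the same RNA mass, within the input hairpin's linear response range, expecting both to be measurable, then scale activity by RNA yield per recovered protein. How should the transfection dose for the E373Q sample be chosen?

Equal-mass dosing deliberately removes differences in how much RNA was captured, so the first concern is that it could hide the effect you want. However, the student restores that information by scaling by yield per recovered protein, which is valid for background-subtracted activity within the linear range.

Could E373Q select RNA of a different potency, putting its sample outside that range? It could from a cellular mixture, but here the proteins are free of nucleic acid and are offered one homogeneous hairpin. Chemical synthesis also avoids the double-stranded by-products of transcription. RIG-I binds the 5′-triphosphate at a site separate from its ATPase site, so the wild type should not consume it. Both proteins should therefore yield the same molecule.

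ATP deserves a look because it absorbs at 260 nm, and E373Q may retain it, inflating the apparent RNA mass. Yet one ATP beside a hairpin of about 50 nucleotides adds only a few percent, even before extraction. Free ATP surviving the washes would show up in the bead-only sample, as would hairpin sticking to the resin. Carried-over E373Q might signal in its own right, but extraction denatures and removes protein, including the antibody. The reporter cells then read both preparations through the same wild-type receptor.

None of this calls for a special dose. I would expect similar activity per nanogram, with any difference in capture appearing in RNA yield per protein. Transfect the E373Q sample at the same RNA mass as the wild-type sample, within the hairpin's linear range, and scale as planned.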